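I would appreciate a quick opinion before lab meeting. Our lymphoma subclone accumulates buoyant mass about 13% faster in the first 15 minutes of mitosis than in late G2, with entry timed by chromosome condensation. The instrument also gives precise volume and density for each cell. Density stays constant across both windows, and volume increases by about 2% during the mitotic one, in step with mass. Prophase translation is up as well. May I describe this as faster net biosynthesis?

Yes, go ahead. An early-mitotic slope can mislead when cells swell, because incoming solutes register as mass even while translation rises. That would show up as falling density and volume outpacing mass. Your cells hold their density and enlarge only in step with growth, so there is no swelling for an inhibitor to remove. Divide each window's slope by its mean mass, take the mitotic-to-G2 ratio for every cell, and report the mean with a confidence interval. Show the density trace beside it, and present translation as supporting evidence.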